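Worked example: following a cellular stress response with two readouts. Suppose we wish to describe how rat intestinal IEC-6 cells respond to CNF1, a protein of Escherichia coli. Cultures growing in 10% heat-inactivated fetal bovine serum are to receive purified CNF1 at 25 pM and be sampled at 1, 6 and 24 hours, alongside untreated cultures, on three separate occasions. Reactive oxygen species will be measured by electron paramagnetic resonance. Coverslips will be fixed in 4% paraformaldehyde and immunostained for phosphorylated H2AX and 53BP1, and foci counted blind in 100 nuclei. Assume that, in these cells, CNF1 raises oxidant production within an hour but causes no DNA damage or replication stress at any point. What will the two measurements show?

I need to ask whether either readout could move for a reason other than the event it is meant to report. Electron paramagnetic resonance, with a suitable probe or trap, accumulates signal as oxidants react, so the assumed early rise should be visible. Oxidants need not produce DNA breaks, and here I am told that they do not.

My first worry is endotoxin, since the protein comes from E. coli and heat-inactivated serum would not remove it. But 25 pM of a roughly 110 kDa protein is only about 3 ng/ml. Even contamination at 1% by mass would give roughly 30 pg/ml, far below the doses usually used to stress intestinal epithelial cells. The preparation would have to be grossly contaminated for this to drive either readout, so I set it aside.

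Next I consider what CNF1 does to the cells being counted. It activates Rho GTPases, causing spreading and interfering with division, so by 24 hours some cells may be multinucleated or have enlarged nuclei. More DNA can mean more background foci per nucleus without more damage per unit of DNA. That should be negligible at 1 and 6 hours. By 24 hours, about one cell cycle, it could at most roughly double a low background in the affected nuclei, and scoring individual nuclei avoids simply summing foci across multinucleated cells. I would record DNA stain intensity to interpret any small late drift, but this should not resemble a strong damage response.

I therefore expect the oxidant signal to exceed that of untreated cultures at 1 hour, although the assumption does not tell me how long it stays raised. Phosphorylated H2AX and 53BP1 foci should remain at or near control levels at all three times, with the usual few spontaneous foci and some H2AX staining in S-phase cells. Together they will show oxidant production without a DNA damage response.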